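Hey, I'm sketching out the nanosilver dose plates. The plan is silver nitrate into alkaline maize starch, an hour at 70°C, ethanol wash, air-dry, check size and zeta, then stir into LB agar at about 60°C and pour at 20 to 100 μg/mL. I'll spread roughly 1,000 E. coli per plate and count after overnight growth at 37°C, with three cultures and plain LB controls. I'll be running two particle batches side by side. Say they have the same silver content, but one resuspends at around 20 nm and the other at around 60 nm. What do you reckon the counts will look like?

At equal silver mass, the 20 nm batch has about three times the surface area and 27 times as many particles. Killing depends largely on oxidative release of silver from that surface, so it should deliver active silver faster.

Could the warm agar erase that difference? The particles have already spent an hour at 70°C, and minutes at 60°C are milder. Starch stabilises them largely sterically, so salt screening their charge matters less, and the gel restricts movement once set. Some clustering is possible, but losing a threefold area advantage would take extensive fusion or dense aggregation. That is unlikely if you pour promptly.

The medium matters more. Your doses are roughly 0.2 to 0.9 mM if expressed as silver, against about 90 to 170 mM chloride, plus silver-binding peptides. Much of the released silver gets bound, which is why even silver salts need roughly several μg/mL or more to inhibit in LB. Reaching that takes tens of percent dissolution at your lowest dose, but only around 5 to 10% at your highest. This raises the threshold for both batches, while the faster-dissolving one should still cross it first. A thousand cells won't appreciably deplete the supply.

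I'd expect counts near the control's 1,000 at low doses, then smaller colonies and a fairly steep drop, with the 20 nm batch dropping at a lower dose, by up to roughly threefold. The batches may match where both are harmless or both fully inhibit, and the 60 nm batch may still give plenty of colonies at 100 μg/mL, especially if that weight includes starch.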